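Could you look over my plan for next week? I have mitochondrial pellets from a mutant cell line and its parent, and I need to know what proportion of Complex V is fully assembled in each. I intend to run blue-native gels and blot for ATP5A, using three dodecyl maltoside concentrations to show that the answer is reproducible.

Make high-resolution clear-native PAGE your main assay. Coomassie G-250 can break F1 away from Fo, making finished enzyme look unassembled, and all three of your detergent conditions would contain it. Omit the dye from samples and buffers. Supply charge with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer, then estimate assembly as holoenzyme signal over total lane ATP5A. Evidence for the breakage is qualitative and some samples escape it, so test one extract on both systems. Suspect any F1 that appears only with dye.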